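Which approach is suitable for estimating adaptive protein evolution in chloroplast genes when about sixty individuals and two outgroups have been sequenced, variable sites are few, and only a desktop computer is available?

I would use a McDonald-Kreitman test pooled across all chloroplast protein-coding genes. It runs in seconds on a desktop, and pooling makes the most of sparse variation. Per-gene estimates, asymptotic MK and methods that fit a distribution of fitness effects need more polymorphisms than you are likely to have.

Align each gene by codon with MACSE using genetic code 11, keep one copy of the inverted repeat, and remove pseudogenes, known RNA editing sites and poorly aligned stretches, especially in ycf1 and ycf2. Call variants as haploid, and use both outgroups to assign substitutions to your lineage.

Sum the nonsynonymous and synonymous polymorphisms (Pn, Ps) and fixed differences (Dn, Ds), then calculate alpha = 1 − (Ds × Pn)/(Dn × Ps). Report it with all variants and again without singletons, since rare harmful variants pull it down. The usual 15% cutoff is worth adding only if enough sites survive. Keep high-frequency derived variants, since sweeps can carry harmful changes up there and dropping them may inflate alpha. Give the raw counts and an interval from 1,000 gene bootstraps, remembering that the plastome is one linked unit, so the true uncertainty is greater and harmful fixations can mimic adaptation.

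Count your synonymous polymorphisms first. With fewer than about twenty, alpha will be very unstable, and I would report the direction of selection statistic instead. If you mainly want candidate genes, codon models in PAML or HyPhy are better, provided you add published plastomes from a few dozen related species.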